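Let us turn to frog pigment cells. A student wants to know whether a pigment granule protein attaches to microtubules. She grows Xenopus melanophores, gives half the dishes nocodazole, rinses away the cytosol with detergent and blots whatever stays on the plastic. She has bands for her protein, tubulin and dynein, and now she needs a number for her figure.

The usual move is to divide by a reference band, here dynein, but that assumes the drug leaves the reference alone. Think about what is on the plastic. The nuclei are still there. Nocodazole can drive dynein onto the nuclear envelope, where it survives detergent, so dynein climbs while tubulin drops. Dynactin, BICD2 and LIS1 climb too, probably for the same reason. Divide an unchanged band by a growing one and you have manufactured evidence of microtubule binding.

She should load equal cell equivalents, check them with a total protein stain, and confirm that tubulin and a binder such as MAP4 fall. Then she should read each change as gain on other retained structures minus loss from microtubules. To separate those terms, she stains four coverslips, with and without drug, each with and without extraction. Does her protein leave fibres? Does anything gather around the nucleus?

The fractionation evidence comes from a single human line, so those coverslips must also tell her whether frog dynein behaves this way.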